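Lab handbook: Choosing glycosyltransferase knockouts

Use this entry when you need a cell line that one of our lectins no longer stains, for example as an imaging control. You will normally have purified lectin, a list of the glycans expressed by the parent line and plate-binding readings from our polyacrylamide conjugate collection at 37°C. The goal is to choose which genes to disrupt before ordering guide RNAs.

Most people would target only the pathways behind the plate hits. That assumes the blank glycans are not ligands, yet one missed through its presentation could keep the edited cells staining.

1. Obtain each candidate on human serum albumin as well as polyacrylamide. This matters most, because binding can appear on just one. How often that happens is unknown.
2. Coat both at about 10 µg/ml and verify with antibodies. This excludes failed coating, although it cannot demonstrate access for the lectin.
3. Titrate at 37°C and 4°C, since cold can uncover weak binding. Subtract each glycan-free carrier separately because their backgrounds may differ.
4. Compare glycosyltransferase transfectants with empty-vector cells to check natural display. Cells carry mixed glycans, so treat agreement as support only.
5. Establish specificity by preincubating the lectin with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate.
6. Choose knockouts covering every confirmed ligand, whichever carrier revealed it. Dismiss a candidate only if both forms fail at both temperatures, controls pass and the cells agree. Keep other negatives marked unresolved, since they might explain residual staining.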